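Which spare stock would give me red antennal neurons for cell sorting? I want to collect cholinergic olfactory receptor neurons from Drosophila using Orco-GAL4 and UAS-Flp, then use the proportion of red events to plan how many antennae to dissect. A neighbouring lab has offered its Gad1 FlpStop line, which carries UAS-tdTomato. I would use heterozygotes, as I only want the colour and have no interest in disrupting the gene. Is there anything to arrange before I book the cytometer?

A UAS reporter inserted within a gene can remain completely dark even when GAL4 and Flp are present, apparently because cells that silence the host locus silence the reporter too. Gad1 marks GABAergic neurons, and yours are cholinergic, so you may get almost no red events however many antennae you dissect.

For colour alone, use UAS-tdTomato at a permissive landing site such as attP2. If you need a FlpStop reporter, ChAT is the better candidate for these cells.

Should you try the Gad1 line, run a microscopy pilot first. Include UAS-GFP, and divide double-positive cells by green cells to get a lower bound on inversion. In parallel, test ChAT FlpStop with your driver, and cross the Gad1 line to nSyb-GAL4 with UAS-Flp. If both controls label neurons while your pairing stays dark, the stock works but does not suit these cells. Darkness with nSyb-GAL4 too would point to the stock or cross.

The pilot matters because silencing remains a hypothesis, based on two loci in one visual neuron type.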